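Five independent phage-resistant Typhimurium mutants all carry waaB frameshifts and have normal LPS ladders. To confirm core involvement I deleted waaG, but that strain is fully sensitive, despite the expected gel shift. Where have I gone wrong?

Probably only in the choice of test, because deleting waaG isn't simply a stronger version of losing waaB. WaaB adds the branching galactose to the first outer core glucose, whereas a waaG deletion removes the whole outer core and O antigen. My best bet is that the phage needs that galactose on smooth cells, but losing O antigen bypasses the requirement by exposing an outer membrane protein. Five independent hits are strong evidence, and their normal ladders make them the better test, since the core changes while the proteins stay covered.

First, complement two of the frameshift mutants with waaB on a low-copy plasmid, alongside empty vector. Restored sensitivity confirms the gene, however well the waaG strain plaques. If that fails, consider polarity or a second mutation, and make an in-frame waaB deletion in the parent. Compare the cores on a lightly loaded Tricine gel too. Measure adsorption on every strain, including waaG, since normal plaque counts can hide poor binding.

To test whether unmasking applies to your phage, compare waaL and waaB waaL mutants. If both are sensitive, O antigen was blocking the alternative route. If only the double is resistant, bypass needs deeper truncation, perhaps to expose the inner core. Selecting resistant mutants from your waaG strain and sequencing them should then point to the remaining receptor. Delete any candidate, such as ompC, in both smooth and rough backgrounds, as it may matter only in rough cells.

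If you scored sensitivity by spotting concentrated lysate, check for single plaques in a dilution series before building anything, since deep rough strains are fragile and can clear without productive infection.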